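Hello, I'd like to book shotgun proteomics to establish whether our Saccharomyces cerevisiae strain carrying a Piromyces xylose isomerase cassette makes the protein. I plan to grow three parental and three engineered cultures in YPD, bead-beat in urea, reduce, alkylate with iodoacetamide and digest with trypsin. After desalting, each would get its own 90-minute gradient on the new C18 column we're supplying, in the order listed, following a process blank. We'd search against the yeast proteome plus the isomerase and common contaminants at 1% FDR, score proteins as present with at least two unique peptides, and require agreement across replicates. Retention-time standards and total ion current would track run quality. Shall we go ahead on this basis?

We can trace the isomerase from the culture to the detector and look for places it might disappear. In YPD, the cell sees glucose and no xylose. That would matter with a glucose-repressed or inducible promoter, but these cassettes normally use strong constitutive promoters, and nothing here suggests otherwise. Bead-beating in urea then releases and unfolds the protein, including much of any misfolded material. At roughly 50 kDa, it should yield plenty of tryptic peptides distinguishable from yeast sequences.

Those peptides next meet a new column. Fresh surfaces have adsorptive sites that can swallow part of the first few injections, and a process blank carries too little peptide to saturate them. Early runs may therefore show fewer identifications and shifting retention times. Because the parental samples run first, that could distort a proteome-wide comparison between strains.

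For your question, though, the losses fall on samples that have no isomerase gene. By the time the first engineered digest arrives, the column has seen three complex yeast digests and should be largely conditioned. The retention standards and total ion current will help show whether it has settled. This order also prevents isomerase peptides from carrying over into the negative controls, a protection we would lose by interleaving.

Could we get a false identification? Two unique peptides at 1% FDR, recurring in the engineered cultures and absent from the parent, make that unlikely. Missing a scarce protein is more plausible, so a negative would mean undetected at this depth, although useful cassette expression should be well within reach of a 90-minute gradient.

Go ahead as planned, in the order listed. I am confident that the risk from column settling is small for establishing whether this strain makes the protein.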